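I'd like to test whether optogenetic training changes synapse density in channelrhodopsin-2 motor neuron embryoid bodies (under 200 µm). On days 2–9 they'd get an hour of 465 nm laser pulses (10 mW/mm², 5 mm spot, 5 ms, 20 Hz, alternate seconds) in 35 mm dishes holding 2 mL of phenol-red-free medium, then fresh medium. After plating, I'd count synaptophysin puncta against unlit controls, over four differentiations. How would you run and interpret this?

Let's start with the light budget. A 5 mm spot covers about 20 mm², giving roughly 200 mW during a pulse. Our duty cycle is 5%, so we deliver about 10 mW on average, or 35 J per session.

Could that warm the cells enough to mimic training? Two millilitres would rise about 4 °C if it absorbed everything and lost nothing. But 2 mm of phenol-red-free medium absorbs roughly 1% or less, giving hundredths of a degree, and bodies this small shed heat within a fraction of a second. We would need something approaching a degree, so heating is not a credible explanation.

Next comes delivery. Our irradiance comfortably exceeds the roughly 1 mW/mm² needed to drive channelrhodopsin-2, even allowing for scattering across 200 µm. The channel closes in roughly 10–20 ms, against 50 ms between pulses, so desensitisation should reduce the drive without abolishing it. The spot covers only 2% of the dish, however, so we need to gather the bodies within it.

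Blue light also excites riboflavin and can generate oxidants. The dose is roughly 180 J/cm² in the spot but only 4 J/cm² averaged over the dish. Dilution and the immediate medium change limit exposure to these products, although they cannot exclude some direct cellular stress.

We can run the schedule as planned, swirling the bodies into the centre and giving unlit dishes identical handling and medium changes. We should confirm light-evoked activity and include lit and unlit channelrhodopsin-negative bodies to check for photochemical effects. After plating, we count puncta per neurite length, alongside viability, so altered outgrowth or survival is not mistaken for altered density. A consistent change confined to lit, expressing cultures would mean that optogenetic training changes presynaptic puncta density. Calling those puncta functional synapses would need postsynaptic staining or recordings.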